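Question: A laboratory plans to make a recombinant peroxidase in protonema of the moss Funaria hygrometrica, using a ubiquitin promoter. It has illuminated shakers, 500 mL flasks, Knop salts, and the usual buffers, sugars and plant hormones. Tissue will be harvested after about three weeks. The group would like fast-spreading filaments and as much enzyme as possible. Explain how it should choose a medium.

Model answer: The group has two aims, one easily seen and one requiring an assay, and may be tempted to let the first stand for the second. This is unreliable because a treatment changes many processes at once. Two routes to the same appearance need not give the same output.

Here the visible trait is fast-growing caulonema, and the candidate routes are sugar and auxin. In the related moss Physcomitrella, both induce it. Yet with the actin5 promoter in the light, auxin raises product, whereas 1% glucose or sucrose can eliminate most of it over two to three weeks, and glucose adds no compensating growth. The cause is unknown and the evidence narrow, so for another species and promoter this is only a suspicion. Still, choosing by eye could select the poorest medium.

The group should start without sugar and test auxin directly. A reasonable base is Knop with microelements and 1 g/L MES at pH 5.5, with or without 10 µM 1-naphthaleneacetic acid, in at least three flasks each. Any sugar treatment must run beside the sugar-free control for the full three weeks, because a one-week assay can miss the loss. The medium to adopt is whichever gives the most enzyme per gram multiplied by grams harvested.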